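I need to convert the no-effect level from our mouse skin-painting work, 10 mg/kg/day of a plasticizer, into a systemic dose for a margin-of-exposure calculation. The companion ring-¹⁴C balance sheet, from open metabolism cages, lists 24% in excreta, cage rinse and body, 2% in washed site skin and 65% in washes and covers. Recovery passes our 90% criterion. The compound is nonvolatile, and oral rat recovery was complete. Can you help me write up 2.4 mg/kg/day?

Present 2.4 as a lower bound that may be substantially low. Your sheet totals 91%, and the missing 9% is over a third as large as the measured absorption. Open cages lose exhaled ¹⁴CO₂, which is absorbed material. Mice given little on the skin can breathe out something like a quarter of their uptake, even when rats exhale almost none of the same ring label. How widely this holds is unknown.

1. Write systemic dose = applied dose × absorbed fraction ≥ 10 × 0.24 = 2.4 mg/kg/day, provided dosing conditions match. State that breath was not collected.
2. Divide by human systemic exposure and call the margin a minimum. The bias is conservative here, but using 24% to predict human uptake could understate exposure.
3. Do not assign the whole gap to CO₂, or adjust or cap it with rat or oral mouse figures.
4. If the margin is inadequate, repeat the balance at matching dose and duration in sealed, flow-through chambers. Use two isopropanol traps followed by two 1 N NaOH traps, all iced, and include exhaled label in the fraction.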